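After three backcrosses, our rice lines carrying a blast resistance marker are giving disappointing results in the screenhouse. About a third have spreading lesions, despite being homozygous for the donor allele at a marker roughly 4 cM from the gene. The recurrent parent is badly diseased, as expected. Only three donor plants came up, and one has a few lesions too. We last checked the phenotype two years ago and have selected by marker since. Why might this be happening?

My best bet is that recombination has separated the marker from the gene in some families. At 4 cM the risk is about 4% per meiosis, or roughly 15% along a lineage after three backcrosses and a selfing. A third is high, but quite possible if the lines share an early recombinant parent, or the true distance in your cross is greater.

Next is a changed or mixed pathogen population that partly overcomes the gene. The spotted donor raises that possibility, but three plants can't settle it. Small brown specks are a resistant reaction, whereas spindle-shaped, grey-centred, sporulating lesions suggest virulence or impure donor seed. Third, the donor may have additional resistance genes that were lost in backcrossing, leaving yours inadequate alone, particularly under heavy nitrogen and disease pressure.

Check the pedigrees first, because it costs nothing. Failures clustered under one BC1 or BC2 plant point to recombination, while scattered disease across families points towards the pathogen or conditions. Then run a gene-based marker, or close markers on both sides, on healthy lines, diseased lines and both parents, including the spotted donor.

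Alongside that, inoculate 15 to 20 seedlings per line, both parents and, if available, a monogenic line for your gene. Use a known avirulent isolate and, separately, a single-spore isolate from the spreading lesions. Spray at the three to four leaf stage with about 50,000 to 100,000 spores per ml, keep wet and dark for 24 hours at 25°C, and score after seven days. Pregerminate extra donor seed, preferably from a fresh lot.

Lines that fail against both isolates while the resistant controls hold have probably lost the gene, so continue with resistant siblings or return to remnant seed. If confirmed carriers fail only against the new isolate, add another gene effective against it. If carriers are consistently worse than the donor, cross back to recover its other resistance. From now on, check the phenotype every generation or two.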